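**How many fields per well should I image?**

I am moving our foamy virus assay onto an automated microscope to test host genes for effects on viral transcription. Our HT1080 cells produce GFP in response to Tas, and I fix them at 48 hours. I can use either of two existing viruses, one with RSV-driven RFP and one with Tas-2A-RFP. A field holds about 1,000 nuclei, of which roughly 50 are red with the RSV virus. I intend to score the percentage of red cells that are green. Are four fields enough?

For about 5% counting error with the RSV virus, you probably need 80 fields, spread over several wells if necessary.

Expect roughly five of those 50 red cells to be green, although 25 might feel natural for a permissive line. RSV also lights up silent or defective genomes, while Tas depends on a weak internal promoter getting started.

The number of fields is k/(c × f × p), where k is your target double-positive count, c is cells per field, f is the red fraction and p is the green share. Thus 400/(1,000 × 0.05 × 0.1) = 80. Relative error is about sqrt((1 − p)/k), so four fields leave you near 21%. A gene that reduces p to 0.01 demands at least 800 fields.

The 2A virus would give impressive overlap, because it only reveals cells already making Tas. An inhibitor would then reduce the red count while your percentage barely moved, and you would miss it. Export both numbers whichever virus you choose.

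Evidence for the 10% starting value is limited, and imaging thresholds differ from cytometry gates, so measure f and p on a low-multiplicity test plate first.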